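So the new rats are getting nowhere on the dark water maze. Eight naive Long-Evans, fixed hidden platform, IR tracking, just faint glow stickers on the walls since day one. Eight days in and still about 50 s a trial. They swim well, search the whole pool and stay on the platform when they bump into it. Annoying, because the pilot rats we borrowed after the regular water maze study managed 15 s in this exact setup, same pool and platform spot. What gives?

Most likely the stickers are too faint to learn from. Your pilots had already learned the task and that platform location in the light, so a glimmer, a familiar sound or just the right distance from the wall could get them there. Their 15 s never showed that the place could be learned in the dark. The new rats swim well and accept the platform, but searching the whole pool suggests they have nothing to steer by.

The quickest test is to give four of them dim room light and large, distinct wall cues for three or four days, at four trials a day, while the other four carry on. Then read it this way:

- If only the lit group improves, it's the cues. Glow stickers fade steeply after charging, and small, similar ones are hard for rats to tell apart. Replace them with three or four different shapes, about 30 cm across, lit by steady, dim green LEDs. Check from water level that the rim doesn't hide them.
- If neither improves, check that the platform and cues stay put relative to the room, then run two days with a flagged platform that moves each trial. Healthy rats should soon reach it in 10 to 15 s. Failure there points to vision or stress, so check their eyes and that the water is around 24 °C.

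What you do next depends on your question. For navigation to a known place in darkness, train in the light to under about 20 s, then dim over several sessions, which recreates the pilots' history. For new learning in darkness, use the LED cues and a fresh cohort, pretrained on the procedure in another room, since these eight are no longer naive.

Either way, vary the start points and finish with a 60 s probe without the platform. Circling at the right radius can give good latencies, so look for target quadrant time well above 25%.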